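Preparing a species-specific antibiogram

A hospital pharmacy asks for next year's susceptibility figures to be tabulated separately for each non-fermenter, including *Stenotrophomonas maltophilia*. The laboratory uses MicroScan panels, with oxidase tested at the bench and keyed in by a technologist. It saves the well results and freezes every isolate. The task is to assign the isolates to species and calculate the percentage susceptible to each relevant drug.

Each row of the table depends on correct names. Some oxidase products read *S. maltophilia* as positive, and because the entry forms part of the biotype code, it can move an isolate into another species' row despite flawless wells. Checking only *Pseudomonas aeruginosa* and *Escherichia coli* says little about such borderline reactions. Proceed as follows, giving most care to steps 2 and 4.

1. Stock oxidase products from two manufacturers.
2. Try both on the standard controls and ideally at least ten confirmed *S. maltophilia* from outside the collection, since one strain can easily miss the problem. Use the same overnight blood agar culture and each product's specified reading time.
3. Choose the product that reads this species negative while detecting positive controls. Save a discordant isolate for checking new lots.
4. If you must use a product that gives unexpected positives, confirm all its positives with the other, which also preserves any blinding. Repeating the same product cannot expose its bias.
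5. Agree beforehand that the better-verified product decides disputed entries. Record both readings, and never derive an entry from a reference identification. Retain positives confirmed by both, because some strains truly are positive.
6. When a non-fermenter appears misidentified, use the second product before repeating the panel. Recalculate the biotype with the new reading and the original wells. Recovery of the correct species at 85% probability or higher implicates the oxidase step.
7. Document products, lots and, where reference identifications exist, accuracy before and after retesting. Separate oxidase errors from panel errors.

The fraction of all isolates misplaced equals the species' share multiplied by its oxidase-driven misidentification rate. If it made up a fifth of the collection and a quarter were misnamed, 5% would be misplaced.

The evidence is thin, concerns only this species and establishes no cause, so measure disagreement locally. Once the names are settled, apply each species' breakpoints and calculate the percentages susceptible.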